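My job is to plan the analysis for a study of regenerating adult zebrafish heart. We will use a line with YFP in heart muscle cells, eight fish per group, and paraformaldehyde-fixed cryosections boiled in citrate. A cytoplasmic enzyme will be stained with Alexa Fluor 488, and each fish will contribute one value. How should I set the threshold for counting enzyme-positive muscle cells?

The usual objection would be that sections aren't independent replicates, but one value per fish disposes of that.

What bothers me is that the count needs a destructive step to have silenced an existing signal. A detector may need only one durable piece of whatever was damaged. I remember that Tween-20 detergent, added to break up membrane vesicles, can actually increase their immunoassay signal, probably because the fragments still bear the markers being counted.

Our destructive step is the boil, and the durable piece could be YFP's fluorophore. It would show in the enzyme's channel, in exactly the cells I am scoring. I would overcount positives, and might report a change in reporter brightness as enzyme regulation.

In larval retina, YFP can stay bright after citrate boiling that extinguishes GFP. The cause is unknown and other labs get mixed outcomes, so I must test adult heart directly. I'll image unstained sections before and after our exact retrieval, at the planned exposure, next to a treated non-transgenic sibling. Unless YFP reaches background, I'll ask for far-red detection and use YFP to outline the cells. The threshold will then come from far-red images of no-primary sections from this same line.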